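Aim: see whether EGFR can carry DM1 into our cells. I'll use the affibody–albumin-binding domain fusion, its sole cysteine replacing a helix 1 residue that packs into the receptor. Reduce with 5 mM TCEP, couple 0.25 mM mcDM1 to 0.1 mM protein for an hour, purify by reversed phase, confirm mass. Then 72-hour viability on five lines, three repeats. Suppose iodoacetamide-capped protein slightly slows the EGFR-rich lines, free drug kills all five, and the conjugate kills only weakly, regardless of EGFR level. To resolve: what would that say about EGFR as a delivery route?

Let's draw where the drug sits. An affibody binds through helices 1 and 2, and we have put our cysteine in place of a residue that packs into EGFR. The substitution may already cost affinity. Iodoacetamide adds only 57 daltons there, whereas mcDM1 adds roughly a thousand, directly in the interface. That could easily weaken binding by orders of magnitude. The capped protein's slight effect on EGFR-rich lines suggests that it still binds, but tells us nothing about the conjugate.

We should also consider the TCEP, which is in twentyfold excess over maleimide and can consume it. That could badly reduce yield, so we should remove it before coupling, but purified product of the right mass would exclude failed coupling as the explanation.

Free drug shows that all five lines are sensitive. Weak killing unrelated to EGFR level is then just what we expect from a conjugate that binds poorly and enters by nonspecific uptake.

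So the result would say almost nothing about EGFR as a delivery route, because we most likely blocked the binding site. We should restore the helix 1 residue, move the cysteine to the C-terminus, confirm that the finished conjugate binds and internalizes, and repeat the viability assay with and without excess unconjugated affibody.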